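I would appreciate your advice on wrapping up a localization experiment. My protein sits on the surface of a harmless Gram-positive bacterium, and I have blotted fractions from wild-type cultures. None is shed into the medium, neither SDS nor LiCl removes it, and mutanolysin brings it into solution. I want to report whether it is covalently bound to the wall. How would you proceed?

Most people would call that covalent anchoring, but tightly bound or trapped proteins can behave identically without any sortase. Repeat every fraction alongside a strain lacking all sortases, or a sorting-motif mutant, loading equal cell equivalents (optical density times culture volume). A shift into the mutant's medium or washes supports sortase-dependent or motif-dependent anchoring, even if much stays in the digest. Without a shift, test SDS-boiled purified walls, or demonstrate the bond by mass spectrometry of the peptidoglycan-linked peptide. For now, claim only tight association with the wall.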